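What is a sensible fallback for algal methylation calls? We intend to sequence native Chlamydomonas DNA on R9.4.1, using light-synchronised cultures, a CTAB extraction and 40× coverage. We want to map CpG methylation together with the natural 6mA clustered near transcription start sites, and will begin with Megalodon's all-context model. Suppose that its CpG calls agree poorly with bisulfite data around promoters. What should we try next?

Best answer. Consider first that the troublesome regions would be those where a second modification clusters. Neighbouring modifications jointly shape a pore's current, and a caller that handles each alone may misinterpret the pair, probably because their combined pattern is unfamiliar. More reads would not remove a systematic error of that kind.

This Megalodon model loses much of its CpG accuracy when 6mA is added enzymatically. Your 6mA is natural and differently distributed, so the same failure is only a suspicion here. If it applies, promoter methylation could be overstated or understated, and you might infer a false relationship between the marks.

Before sequencing more, reanalyse the same raw signals with Nanopolish or nanoHiMe. These hidden Markov model callers retain their CpG accuracy on adenine-methylated DNA, even when 6mA is not modelled. Use log-likelihood cutoffs of 1.5 and −1.5, dropping everything between.

Compare old and new calls with bisulfite data separately in 6mA-rich and 6mA-poor regions, including mean signed differences. If interference is responsible, the improvement should be concentrated in the rich regions. In that case, keep the new CpG calls and score 6mA separately in windows of about 50 bp, using nanoHiMe or Megalodon's adenine probabilities averaged per window.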